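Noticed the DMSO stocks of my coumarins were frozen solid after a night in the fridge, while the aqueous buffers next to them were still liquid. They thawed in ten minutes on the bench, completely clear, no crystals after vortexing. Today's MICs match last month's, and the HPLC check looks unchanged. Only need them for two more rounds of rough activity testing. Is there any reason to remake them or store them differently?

No, there's no reason to remake them, and the fridge is fine for two more rounds. Pure DMSO freezes at about 18.5 °C, so it normally goes solid at 4 °C while aqueous buffers stay liquid. If anything, freezing suggests your stocks are still fairly dry, since absorbed water lowers the freezing point considerably.

The things that could have mattered are compound coming out of solution or degrading, and you've already checked both. Clear solutions, matching MICs and an unchanged HPLC trace are more than enough for rough activity testing, and another couple of thaws is very unlikely to change that.

A few ordinary habits will keep them that way:

- Let each tube reach room temperature before opening it, and recap it promptly, because DMSO readily takes up moisture.
- Thaw completely and vortex before pipetting, as the concentration is uneven in a partly frozen tube. A quick spin brings droplets down from the lid.
- Keep them in a closed box or wrapped in foil, since some coumarins are sensitive to light.

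If you ever see crystals after thawing, a few minutes at 37 °C and a vortex will usually redissolve them. You'd only need a fresh stock if they persisted or the activity clearly dropped. Should the project stretch on for months, small aliquots at -20 °C would be the better arrangement, but for now carry on with the tubes you have.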